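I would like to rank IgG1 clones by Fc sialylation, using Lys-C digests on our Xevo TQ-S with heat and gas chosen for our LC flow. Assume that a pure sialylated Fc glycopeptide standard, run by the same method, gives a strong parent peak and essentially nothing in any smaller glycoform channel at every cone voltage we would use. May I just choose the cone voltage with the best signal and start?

Glycoform percentages come from ions that survive the source, so they mislead when larger forms break into smaller ones there. For this glycopeptide, heat, gas flow and, less strongly, capillary voltage can sustain that loss behind a flat cone ramp. Your standard answers the question directly, however. Fragments would appear in the smaller channels at its retention time, and those channels are essentially empty. Gentler settings have nothing to correct. Keep your heat and gas, set cone voltage and offset for sensitivity, and run the clones.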